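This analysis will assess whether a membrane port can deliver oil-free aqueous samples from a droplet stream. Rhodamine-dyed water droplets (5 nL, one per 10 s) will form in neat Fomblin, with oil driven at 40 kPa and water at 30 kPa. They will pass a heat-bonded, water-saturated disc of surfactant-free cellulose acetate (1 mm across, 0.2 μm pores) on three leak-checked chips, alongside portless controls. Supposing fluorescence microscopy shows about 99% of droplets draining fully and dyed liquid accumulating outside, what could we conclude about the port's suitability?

If this port were approved and later delivered oily samples, the overlooked step would be inferring purity from a dye that labels only water. Undyed Fomblin could cross alongside it while drainage still looked excellent. Portless controls would not reveal this, and a leak check need not test oil passage through the pores.

To cross, however, the oil must displace water from a hydrophilic membrane. With an interfacial tension of roughly 40 to 50 mN/m and a pore radius of 0.1 μm, the ideal entry pressure is roughly 800 kPa. Irregular pores and imperfect wetting might lower this to around 200 kPa, still well above the 40 kPa drive, only part of which reaches the port. Neither the oil nor the membrane supplies surfactant to erode that margin. Breakthrough would need openings a few micrometres wide, which are unlikely on three leak-checked chips.

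The barrier could also fail if the membrane dried, since Fomblin readily enters empty pores. The water supply is only 0.5 nL/s, roughly comparable to evaporation from an exposed 1 mm disc in room air. However, the disc starts saturated, fine pores retain water strongly, and liquid accumulating outside shows that supply exceeds loss. Drying is therefore a concern during pauses, but unlikely during the run described.

The results would support the port as suitable at these pressures while it stays wet. About 99% of droplets drain, and the collected liquid is very likely free of bulk oil. That second conclusion rests on the capillary margin, since fluorescence does not measure oil. A numerical purity claim would require a direct assay of the collected liquid, such as fluorine-19 NMR after extraction into a suitable solvent.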